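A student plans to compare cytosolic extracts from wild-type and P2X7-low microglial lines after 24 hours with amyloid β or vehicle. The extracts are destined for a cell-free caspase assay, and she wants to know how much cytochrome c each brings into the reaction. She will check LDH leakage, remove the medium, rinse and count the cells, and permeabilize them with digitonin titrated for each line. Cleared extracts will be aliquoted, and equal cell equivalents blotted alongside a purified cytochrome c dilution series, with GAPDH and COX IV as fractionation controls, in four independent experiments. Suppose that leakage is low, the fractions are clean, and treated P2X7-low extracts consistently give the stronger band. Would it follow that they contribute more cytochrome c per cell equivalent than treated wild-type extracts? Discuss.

What matters for the downstream assay is the amount of cytochrome c in the tube, and the blot samples that same material. The possible objections therefore need to be judged by whether they could distort this particular comparison.

Digitonin fractionation relies on the plasma membrane being richer in cholesterol than the mitochondrial membranes. Amyloid β or altered P2X7 expression could shift that margin, and stressed mitochondria might release cytochrome c during extraction. Titration for each line reduces this risk, although clean COX IV results cannot exclude it, because an inner membrane protein stays behind when only the outer membrane opens. That would matter for a claim about release in living cells. However, cytochrome c freed during preparation still enters the reaction, so it properly counts toward the extract's contribution.

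Selective loss is another possibility. P2X7 activation can permeabilize or kill microglia, so wild-type cells might shed cytochrome c into the medium or detach before harvest. Low LDH leakage argues against extensive rupture, and counting after rinsing ties the denominator to the cells actually extracted. Anything discarded is also absent from the caspase reaction. Likewise, differences in cell size or protein content do not undermine a comparison expressed per cell equivalent.

The signal itself could mislead through saturation or uneven transfer, but the purified dilution series shows the usable range, and saturation would tend to conceal a difference. Consistency across four experiments makes a transfer accident unlikely. The antibody may not distinguish active, heme-containing protein from inactive forms, but the question concerns quantity.

The reading therefore follows with good confidence, and she can proceed as planned. Treated P2X7-low extracts, prepared this way, very likely contribute more cytochrome c per cell equivalent than treated wild-type extracts. The remaining risk lies in extending that finding to greater mitochondrial release in intact cells, more apoptosis or stronger caspase activation, none of which this comparison establishes by itself.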